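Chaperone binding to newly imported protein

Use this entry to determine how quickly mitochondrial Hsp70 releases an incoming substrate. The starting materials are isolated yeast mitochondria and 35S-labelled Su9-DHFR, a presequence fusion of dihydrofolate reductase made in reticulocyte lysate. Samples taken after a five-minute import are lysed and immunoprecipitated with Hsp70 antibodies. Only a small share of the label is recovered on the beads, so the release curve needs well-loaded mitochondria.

Load the mitochondria with Su9-DHFR that is still in its original, undiluted lysate.

1. Omit ammonium sulfate precipitation and urea. Although unfolding DHFR sounds helpful, the treatment can reduce import with strong presequences. Loss of lysate targeting factors is the likely cause, though this is less certain for Su9 than for Oxa1.
2. Hold about 50 µg of mitochondria per sample at 30°C for ten minutes in import buffer with 2 mM ATP and 2 mM NADH, so that uptake can start immediately.
3. Mix in the lysate last, because precursors diluted without mitochondria may aggregate. Titrate lysate and mitochondria until loading stops rising.
4. Dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4, to end the pulse before the chase.
5. Verify loading on an aliquot with proteinase K (100 µg/ml, 30 minutes on ice). Include mitochondria lacking membrane potential, since folded DHFR resists digestion.
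6. Before shortening the pulse, compare untreated and denatured portions by absolute protected signal. The guidance is untested below five minutes.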